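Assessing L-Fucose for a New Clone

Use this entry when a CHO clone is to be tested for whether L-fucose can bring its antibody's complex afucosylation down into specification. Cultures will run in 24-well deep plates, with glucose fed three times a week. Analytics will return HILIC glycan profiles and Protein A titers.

Fucose can appear ineffective as a bolus over full glucose, yet work when it replaces part of that glucose.

1. Replicate glucose-only, bolus and replacement wells together, because results differ among labs.
2. For replacement, exchange 66.6% of each feed's glucose mass for fucose, and test twofold lower fractions, since less may suffice.
3. Subtract high mannose from total afucosylation, because fucose lowers that too.
4. Check titer, which high fucose reduces.
5. Keep a successful bolus. Otherwise, take the lowest useful fraction with acceptable titer, rejecting fucose only if neither regimen works.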